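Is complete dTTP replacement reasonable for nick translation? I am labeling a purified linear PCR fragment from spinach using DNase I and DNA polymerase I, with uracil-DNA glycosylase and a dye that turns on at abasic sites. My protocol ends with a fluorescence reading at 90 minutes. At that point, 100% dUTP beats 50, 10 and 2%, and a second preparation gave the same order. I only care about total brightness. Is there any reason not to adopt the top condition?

When DNA synthesis is limited, more uracil generally means more sites for the dye and more total light. Your readings fit that pattern, so adopt 100%.

The ranking can mislead when a brief test is used to choose conditions for a long rolling circle reaction. With hours of continuing synthesis, fractions under about 2% can overtake the high ones that led for roughly 100 minutes. You are replacing stretches of an existing fragment for 90 minutes, and you compared the mixes at your actual endpoint, so that concern does not apply.

Use dUTP in place of all the dTTP, at the concentration you tested. Keep the DNA input, enzyme amounts, dye and temperature the same. Run a matching dUTP-free reaction each time, read both at 90 minutes, and subtract that background. Your second preparation already provides a check on reproducibility, so there is no need to explore lower fractions or add an overnight run. Compare fractions again if you change the DNA, enzymes, dye or nucleotide concentration.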